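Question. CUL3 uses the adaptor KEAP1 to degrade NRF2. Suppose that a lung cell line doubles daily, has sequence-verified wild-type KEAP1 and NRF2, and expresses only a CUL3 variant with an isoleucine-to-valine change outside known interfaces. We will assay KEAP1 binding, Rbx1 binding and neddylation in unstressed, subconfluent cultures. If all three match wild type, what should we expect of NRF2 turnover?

Model answer. Mutations in KEAP1 or NRF2 are the usual concern in lung lines, but sequencing excludes them.

The prediction would rest on preconditions for activity, with the activity itself unmeasured. Preconditions are met by every working enzyme and by some broken ones, so relying on them overcounts the working ones. Bacterial geneticists face this when they score a gene as active because its variable repeat preserves the reading frame. One added amino acid can abolish function, for reasons unknown, with the frame intact.

Normal assembly is the intact frame here. Turnover may be normal, but it could be much slower, and we might then blame abundant NRF2 on oxidative stress while overlooking the scaffold.

With the adaptor SPOP, a conservative CUL3 substitution outside known interfaces can impair degradation despite normal adaptor binding, Rbx1 binding and neddylation. It apparently weakens the adaptor's binding to substrate. Extending this sparse evidence to KEAP1 is conjecture, so turnover remains open until tested.

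Compare NRF2 abundance and half-life with vector, wild type and variant at matched expression. Following brief proteasome inhibition, measure NRF2 recovered per KEAP1 in each condition. Then deplete CUL3 and KEAP1 separately in this line and several wild-type lines. A comparable rise in NRF2 would support neutrality, whereas no rise here, despite effective depletion, would suggest an already inactive pathway.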